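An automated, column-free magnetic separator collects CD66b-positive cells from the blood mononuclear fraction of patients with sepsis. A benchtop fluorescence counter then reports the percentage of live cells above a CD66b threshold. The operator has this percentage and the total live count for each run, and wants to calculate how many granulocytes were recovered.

The magnet retains sufficiently labeled cells regardless of lineage. Among N live cells, let G be CD66b-high CD14⁻ granulocytes and M be CD66b-low CD14⁺ monocytic cells, which can occur in sepsis. Both clear the threshold, so purity is P = (G + M)/N. Hence G = NP − M, and the obvious estimate, NP, overcounts by M.

Evidence is too thin to supply a standard correction. Costain each product for CD14 and CD66b, gate live singlets on a cytometer without excluding monocytes, and multiply N by the CD66b-high CD14⁻ fraction.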